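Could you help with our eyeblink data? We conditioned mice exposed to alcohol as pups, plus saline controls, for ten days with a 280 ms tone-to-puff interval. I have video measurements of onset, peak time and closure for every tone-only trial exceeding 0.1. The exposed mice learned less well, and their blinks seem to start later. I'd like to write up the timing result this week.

First establish whether the delay holds for blinks of equal size. Little random lid movements clear 0.1 too, and poor learners have proportionally more of them, which can distort both onset and peak.

1. Keep trials with quiet baselines and graph closure against latency by treatment. Watch for a band of small events spanning the window. Score day one and stimulus-free footage for comparison.

2. Make `latency ~ treatment + amplitude + factor(day) + (1|mouse) + (1|mouse:day)` your main analysis for each timing measure. Enter raw trial amplitudes, with a spline if needed. The groups must overlap in size for this to be trustworthy.

3. Rerun it without amplitude, since adjustment could mask a real alcohol effect. Also try a threshold above the band, picked with treatment labels hidden.

4. Compare each mouse's latency SD/mean under both thresholds.

If large, comparable blinks still start late, you have support for impaired timing. Otherwise, weaker learning may explain the delay. Either way, present response rate, size and both timing estimates with confidence intervals.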